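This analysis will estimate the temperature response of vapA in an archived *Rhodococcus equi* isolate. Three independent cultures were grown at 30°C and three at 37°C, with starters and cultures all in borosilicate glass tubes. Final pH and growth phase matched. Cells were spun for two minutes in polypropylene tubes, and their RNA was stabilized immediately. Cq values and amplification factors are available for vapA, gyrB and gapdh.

Rejecting these baselines because they touched polypropylene would discard sound data. Plastic can elevate vapA at 30°C when cells grow or are held in it. These cells grew entirely in glass and met plastic only during a brief spin, so no lot testing or regrowth is needed.

We will analyze them normally. For each gene, we will calculate Q = A^(mean Cq at 30°C − sample Cq), where A is its amplification factor per cycle. We will divide vapA's Q by the geometric mean of the reference genes' Q values and report induction with its replicate variation.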